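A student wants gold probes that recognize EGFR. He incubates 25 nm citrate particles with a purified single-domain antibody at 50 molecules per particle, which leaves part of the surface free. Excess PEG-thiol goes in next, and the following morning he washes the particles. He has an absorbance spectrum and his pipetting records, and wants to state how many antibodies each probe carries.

**1. The usual estimate equates loading with input. Why is that unsafe?**

It assumes that PEG only occupies vacant gold. Overnight excess thiol probably also displaces adsorbed protein, so washed probes may carry nothing detectable, despite the antibody's head start and the spare room. Native cysteines are no guarantee.

**2. What should he change?**

He should give the antibody a sulfur anchor, which preserves roughly half the input. He reacts it with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate at 20 linkers per protein, overnight in HEPES-buffered saline, pH 8.6. Two hours with bare gold and the overnight backfill follow, all at 4 °C, and then he washes.

**3. Findings vary between laboratories, so how can he check his own probes?**

He prepares linked and unmodified versions together, strips both with DTT and hot SDS, and quantifies the protein on a fluorescently stained gel against PEGylated and unmodified standards. Loading equals moles of protein divided by moles of particles, found by absorbance. A missing band means less than the faintest visible standard.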